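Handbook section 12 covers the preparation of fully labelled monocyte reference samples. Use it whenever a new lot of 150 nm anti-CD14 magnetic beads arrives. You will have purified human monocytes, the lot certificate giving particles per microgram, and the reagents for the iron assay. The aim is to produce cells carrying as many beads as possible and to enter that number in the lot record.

Most people would add excess beads once and wait for binding to level off. That may fill only half the capacity, possibly because the few strongly binding beads are exhausted while the rest stay free.

1. Combine a million cells in 100 µL of cold PBS/BSA with 70,000–200,000 beads per cell. Prepare parallel tubes so that one to five rounds can be compared.
2. Hold at 4°C for 30 minutes, mixing gently every 10 minutes to keep cells suspended.
3. Centrifuge at 300 × g for 10 minutes, remove the supernatant, resuspend with fresh beads, and repeat. Leftover beads may bind poorly, so never reuse them.
4. Wash finished samples twice to remove free beads, then assay iron against cell-containing bead standards.
5. Record the load once it stops climbing, typically around round three, because an earlier plateau may reflect only the bead supply.
6. Process antigen-negative cells identically, since background accumulates.
7. Include one incubation of equal total dose and duration, because evidence that replenishment beats a larger dose is thin.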